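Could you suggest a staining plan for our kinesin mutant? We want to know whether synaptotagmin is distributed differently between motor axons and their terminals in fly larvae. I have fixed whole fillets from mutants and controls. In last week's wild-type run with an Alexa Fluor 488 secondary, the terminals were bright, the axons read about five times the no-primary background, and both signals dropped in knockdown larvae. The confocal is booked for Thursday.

Most people would reach for the same conjugated secondary, and here you should. It misleads when protein in transit is too sparse to detect even in wild type, so that losing it changes nothing visible. That calls for tyramide amplification. Your wild-type axons already give clear, specific signal, so amplifying would only add background and sacrifice linearity.

Stain both genotypes together with your current protocol, including a no-primary control. Collect stacks at matched settings without saturating the terminals, then compare axons and terminals separately between genotypes.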